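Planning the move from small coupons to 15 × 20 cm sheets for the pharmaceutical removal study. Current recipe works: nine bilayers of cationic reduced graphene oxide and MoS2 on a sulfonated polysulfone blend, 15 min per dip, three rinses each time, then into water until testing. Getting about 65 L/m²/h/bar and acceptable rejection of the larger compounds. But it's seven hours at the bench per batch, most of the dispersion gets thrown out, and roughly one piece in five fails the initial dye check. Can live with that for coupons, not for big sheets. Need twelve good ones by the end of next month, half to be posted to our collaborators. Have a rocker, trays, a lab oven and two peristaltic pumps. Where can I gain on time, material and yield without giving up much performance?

I'd coat only the active face, in a shallow frame on the rocker, with 5 minute dips and reused baths. Clamp each sheet against a flat plate with a gasket, leaving a margin to trim. About 60 to 100 mL should cover it, and rocking speeds adsorption. With three 30 second rinses, nine bilayers take about two and a half hours, and you can run several frames together. Use the pumps for rinse water in and waste out.

Spend the first week on coupons, comparing your recipe with 5 minute dips at nine and six bilayers, four pieces each. Judge them on permeance and one of your pharmaceuticals, since dye can hide a loss of selectivity. If short dips fall short, try 10 minutes. Keep the first bilayer at 15 minutes either way, as it anchors the rest.

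Keep each dispersion in its own bottle and reuse it through the batch, topping up to its starting absorbance. Drain well, because carryover flocculates the opposite bath, and replace anything showing specks. Start with fresh MoS2 each batch, as it oxidises.

For yield, try drying at 60 °C for 10 minutes after the final rinse, before the sheets go into water. Never-dried coatings can partly peel off this support, and brief drying seems to improve contact. Expect to lose about a fifth of your permeance, and don't dry fully, which collapses the support pores. Peeling may not explain your failures, so first soak dried and undried coupons, look for floating brown film or bare patches, and compare rejection.

Remember too that scattered defects hit big sheets more often. Stain patterns on failed coupons will help: spots suggest bubbles, aggregates or support pinholes, while edge marks suggest handling. Wash out any preservative, screen the supports by water flux, spin aggregates out gently, and keep the surface wet between dips. A marginal sheet may be rescued with two more bilayers, but record which ones, and stay within about twelve to avoid delamination.

Prove one full sheet, including the oven step, then plan on eighteen in batches of three or four, leaving the last fortnight for remakes. Spraying is the alternative if rocking coats unevenly, but it needs reoptimising and extraction.

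Store and post the finished sheets wet, sealed in degassed water, cool, dark and rigidly backed, without freezing. Send a trial piece early, and keep an offcut from each sheet to compare ageing.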